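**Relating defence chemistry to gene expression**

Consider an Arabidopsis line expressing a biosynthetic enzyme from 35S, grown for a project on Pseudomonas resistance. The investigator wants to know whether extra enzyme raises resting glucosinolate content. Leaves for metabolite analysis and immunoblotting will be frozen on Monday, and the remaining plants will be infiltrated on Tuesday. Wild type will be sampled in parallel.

An expression measurement should describe the tissue whose phenotype is measured. Pseudomonas infiltration can lower or raise 35S output, or leave it alone, and the outcome differs among laboratories. Work on infiltrated leaves therefore needs its own check against infected wild type.

Here, the samples are frozen a day before any bacteria are applied, so the uninfected level is the right one. Confirm the enzyme's excess on Monday's leaves, normalised to total protein, and compare glucosinolate content between the genotypes in the ordinary way.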